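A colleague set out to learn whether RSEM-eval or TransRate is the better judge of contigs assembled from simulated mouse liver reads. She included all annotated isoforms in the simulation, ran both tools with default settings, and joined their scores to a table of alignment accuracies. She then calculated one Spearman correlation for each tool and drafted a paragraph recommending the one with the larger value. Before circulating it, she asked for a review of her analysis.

The recommendation is premature. An assembly rich in isoforms is likely to include contigs that fall wholly inside others. Because both tools distribute multimapping reads by probability, the longer contig can absorb them all, sending a well-assembled sequence to the bottom of the scale. That is a fair penalty for redundancy, but her accuracy measure knows nothing of redundancy. The penalty can affect the tools very unequally, enough to create an apparent lead by itself.

She should first confirm that her table uses reciprocal best alignments, with accuracy defined as F = 2PR/(P + R). Here P is the number of correct bases divided by the contig's length, and R is that number divided by the transcript's length. Contigs lacking a match need their own count and should not be presumed wrong.

Next, plots of score against F will show whether a shelf of bottom scores extends into the accurate contigs. Any clamping belongs only in those plots. She should tag TransRate's minimum and, provisionally, RSEM-eval impact scores no greater than zero, testing that boundary against assigned reads. Since real misassemblies also score badly, she should establish that the accurate tagged contigs are contained in others and have hardly any reads.

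The essential revision is to run the comparison two ways. Her calculation on all matched contigs stays, with ties given average ranks, because it describes what users receive. Beside it should go both correlations after excluding contigs tagged by either tool, which describes grading on a common, read-supported set. That subset is chosen using the scores themselves, so it must never replace the full result. Each version needs its number of contigs, two coefficients, and their difference with a paired bootstrap interval. She should also list the tagging rules and each tool's tagged total.

Her recommendation can stand for this assembly if both versions support it. If they disagree, the paragraph should say that the ranking turns on bottom-scored contigs. Neither outcome from one assembler would establish general superiority.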